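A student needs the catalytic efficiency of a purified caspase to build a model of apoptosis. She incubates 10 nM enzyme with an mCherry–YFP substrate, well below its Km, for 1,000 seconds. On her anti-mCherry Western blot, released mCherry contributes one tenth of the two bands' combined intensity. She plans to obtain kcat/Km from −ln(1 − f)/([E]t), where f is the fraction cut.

**Can she enter 0.10 for f?**

Not yet. Blots can severely under-detect released mCherry, so her enzyme could appear several times too slow.

**How should she obtain f?**

She should blot equal amounts of fully cut and uncut substrate together. Their signal ratio, cut over uncut, is k. With product signal P and precursor signal U, f = P/(P + kU). An anti-GFP blot and FRET loss provide cross-checks.

**Suppose k were 0.1. What would change?**

The fraction would become 0.53, raising kcat/Km about sevenfold. Only her own calibration can establish k.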